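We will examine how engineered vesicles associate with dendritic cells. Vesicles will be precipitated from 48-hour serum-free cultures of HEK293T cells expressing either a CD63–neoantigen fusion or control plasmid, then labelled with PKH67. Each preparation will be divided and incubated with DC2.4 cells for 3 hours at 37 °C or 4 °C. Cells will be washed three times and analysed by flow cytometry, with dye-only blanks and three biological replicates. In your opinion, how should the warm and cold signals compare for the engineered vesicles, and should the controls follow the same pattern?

The engineered vesicles should give a clearly higher PKH67 signal at 37 °C than at 4 °C, and the control vesicles should follow the same pattern.

At 37 °C, DC2.4 cells both bind vesicles and internalise them by endocytosis and macropinocytosis, accumulating fluorescence over the 3 hours. At 4 °C, internalisation largely stops, leaving mainly surface-bound material that survives the washes. The warm signal minus the cold therefore approximates active uptake, with the dye-only blanks showing how much fluorescence the dye contributes without vesicles.

The CD63 fusion could conceivably alter vesicle size, but each preparation is divided between the two temperatures, so any such change is shared by both halves of the comparison. To erase the pattern, it would have to make the vesicles nearly impossible to ingest, and dendritic cells take up particles from tens of nanometres to several micrometres. Nor does uptake require the neoantigen. The design is sound for this question, and both preparations should show strong warm labelling above a low cold signal.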